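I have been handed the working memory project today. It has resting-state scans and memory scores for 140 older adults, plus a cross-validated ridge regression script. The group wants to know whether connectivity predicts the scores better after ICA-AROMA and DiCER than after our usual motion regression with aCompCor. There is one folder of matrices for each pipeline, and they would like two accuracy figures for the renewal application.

I cannot get a dependable DiCER figure from that folder alone. It reflects one set of random ICA starts, whose effects survive at cohort level and grow through DiCER. Reruns can shift prediction accuracy by a few hundredths in r, which may be the entire difference between pipelines. Reshuffling folds would never expose that.

I will hold participants, preprocessing, atlas, DiCER settings and folds constant, then run ICA-AROMA with ten recorded seeds and check that the components differ. Each repetition gets its own tissue regressors, DiCER, filtering, matrices and fitted model, with no averaging of matrices. The deterministic aCompCor branch needs just one pass.

The application will give mean accuracy with its minimum and maximum. I will extend the K runs until their standard deviation divided by √K is small against the pipeline gap, and use a paired participant bootstrap for the run-averaged difference. If aCompCor sits within the range, I will say that either could win. I will also check each repetition's correlations between motion and connectivity. With little evidence on typical spreads, ours has to guide us.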